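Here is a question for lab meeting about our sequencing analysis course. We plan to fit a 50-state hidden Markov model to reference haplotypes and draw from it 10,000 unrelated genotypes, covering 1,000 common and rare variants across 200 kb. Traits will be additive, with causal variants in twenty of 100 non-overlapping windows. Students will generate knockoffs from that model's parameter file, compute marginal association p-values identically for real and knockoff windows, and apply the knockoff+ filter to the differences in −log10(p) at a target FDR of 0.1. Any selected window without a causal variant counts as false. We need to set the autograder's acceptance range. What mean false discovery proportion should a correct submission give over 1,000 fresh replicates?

The genotypes and knockoffs come from the same parameter file, so the usual worry about model misfit disappears, even for rare variants. The individuals are unrelated, and with additive traits a window lacking causal variants is truly null given the others. Your definition of a false discovery therefore matches the one the filter controls.

A marginal p-value, though, responds to any correlation with the trait, and with windows averaging 2 kb, many null windows will light up through linkage to causal neighbours. That looks like a source of inflation, but a valid knockoff has the same linkage to those neighbours. The borrowed signal appears on both sides, leaving the sign of each null difference a coin toss. The expected false discovery proportion is therefore at most 0.1.

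How far below is a separate matter. Knockoff+ adds one to its count of negative differences, so at this target it must select at least ten windows or none. If all twenty causal windows stood clearly on top, it would typically stop just before the second negative null, admitting about two false windows. That gives a mean near 0.08 to 0.09 under very favourable conditions.

Here the subtraction can also hide real signal. Tight linkage makes knockoffs resemble the originals, so a causal window's knockoff may be almost as significant as the window itself. Meanwhile, null windows with strong borrowed associations can produce large differences of either sign, and a few large negative ones can block selection altogether. I would expect many empty replicates, each scoring zero. How many depends on effect sizes and the knockoff construction, which you have not specified.

My forecast is a mean of a few percent, roughly 0.03. I am sure of the theoretical ceiling but only loosely confident of that figure, so fix those settings, run a reference solution, and accept submissions within about 0.01 of its mean. That allows around three standard errors for the difference between two runs of 1,000 replicates. As one safeguard, require power to match the reference too, since code that never selects anything achieves a perfect false discovery proportion.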